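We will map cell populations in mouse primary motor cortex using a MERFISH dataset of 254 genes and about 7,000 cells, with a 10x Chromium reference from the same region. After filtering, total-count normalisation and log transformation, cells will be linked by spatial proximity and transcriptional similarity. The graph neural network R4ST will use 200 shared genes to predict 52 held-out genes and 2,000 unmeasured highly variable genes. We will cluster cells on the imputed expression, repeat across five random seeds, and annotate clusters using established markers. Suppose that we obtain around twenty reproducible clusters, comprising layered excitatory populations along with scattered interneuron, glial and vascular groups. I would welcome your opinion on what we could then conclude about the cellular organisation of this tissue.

The main concern is that sharing information between neighbours, and borrowing it from dissociated cells, could blur identities or create spatial bands. Agreement across seeds would not exclude this, since every run shares the same bias. However, smoothing strong enough to dominate would absorb isolated interneurons, glia and vascular cells into the surrounding excitatory populations. Their recovery as distinct, scattered groups shows that transcriptional identity has largely survived. The excitatory layering also matches established cortical anatomy, so any blurring is more likely to affect closely related subtypes and layer boundaries than the broad map.

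A second concern is circular annotation, because imputed markers are predictions derived from the measured panel and the reference. This would matter for a new subtype defined only by unmeasured genes. It matters much less for major populations, which 200 informative genes can readily distinguish and whose labels can be checked against measured counts.

The result therefore supports a cortex organised into layered excitatory populations, with inhibitory, glial and vascular cells interspersed among them. The roughly twenty clusters are a credible working map, although their exact number depends on clustering resolution. Claiming that imputation improved this map would require comparison with clustering on the measured genes alone.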